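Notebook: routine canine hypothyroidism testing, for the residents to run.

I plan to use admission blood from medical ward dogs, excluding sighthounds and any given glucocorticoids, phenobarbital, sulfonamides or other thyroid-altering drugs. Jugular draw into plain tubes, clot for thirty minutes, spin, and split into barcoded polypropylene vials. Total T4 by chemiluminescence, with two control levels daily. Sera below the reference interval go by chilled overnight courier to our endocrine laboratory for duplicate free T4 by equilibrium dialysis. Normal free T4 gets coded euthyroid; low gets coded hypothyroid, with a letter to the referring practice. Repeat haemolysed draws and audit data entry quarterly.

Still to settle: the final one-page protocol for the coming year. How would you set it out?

Sample handling is my first consideration. Thyroxine is stable enough for a thirty-minute clot and chilled overnight shipping, and equilibrium dialysis largely avoids interference from autoantibodies and altered binding proteins. The breed and drug exclusions remove familiar causes of low results. I see little to change there.

The population concerns me more, because these dogs are sampled when ill enough to be admitted. Nonthyroidal illness commonly lowers total T4, and although free T4 by dialysis is more resistant, it also falls in severe disease. Reports disagree considerably on how many sick dogs with low total T4 are affected. The second test can therefore be wrong for the same reason as the first.

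To see whether that matters, I'll use rough figures for a thousand admissions. Perhaps five to ten dogs are truly hypothyroid. Illness might lower total T4 in three hundred and free T4 as well in fifty to a hundred. Only about one in ten dogs coded hypothyroid would then have the disease. Even if I have overestimated suppression fivefold, most labels would still be wrong. Duplicates and daily controls cannot help, because the concentration really is low, and each letter could start lifelong levothyroxine that obscures later testing.

Would adding TSH at admission solve this? It would help, but roughly a quarter or more of hypothyroid dogs have normal TSH, and it can rise temporarily during recovery. Waiting discriminates better, since suppression from illness generally resolves over weeks while thyroid failure persists.

I am confident that the protocol risks substantial overdiagnosis, so I would keep the exclusions, handling, assays and audits and make two changes. First, low admission free T4 should be coded and reported as "low during illness, thyroid status unresolved." Second, the hypothyroid code and diagnostic letter should require compatible signs and persistently low free T4, interpreted alongside TSH, roughly four to eight weeks after recovery, without delaying treatment for a suspected myxoedema crisis.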